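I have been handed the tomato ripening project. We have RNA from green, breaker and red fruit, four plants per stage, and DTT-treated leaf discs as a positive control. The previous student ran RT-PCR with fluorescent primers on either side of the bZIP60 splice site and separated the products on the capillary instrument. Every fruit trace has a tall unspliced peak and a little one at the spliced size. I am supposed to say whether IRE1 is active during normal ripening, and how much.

Before integrating anything, I need to see what purely unspliced template gives. PCR across the bZIP60 double hairpin can itself generate a small, repeatable product of the spliced size, which could be my whole signal. Water and no-RT blanks would miss it because they contain nothing to amplify. This is known from Arabidopsis, so I must measure its size in tomato.

I will amplify replicates of tomato genomic DNA, matched roughly to the fruit's unspliced input, with identical primers, polymerase and cycling, and load everything together. My cutoff will be their mean plus three standard deviations. The DTT discs should clear it easily.

Template dilutions will tell me whether both peaks are linear. If so, I take f = spliced / (spliced + unspliced) from molar signals, call the genomic equivalent b, and report 100 × (f − b) / (1 − b). If the tall peak saturates, percentages will be inflated, so I will use a spliced RNA standard curve and report copies per microgram minus the genomic background.

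Stages below the cutoff get "no splicing detected above background."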